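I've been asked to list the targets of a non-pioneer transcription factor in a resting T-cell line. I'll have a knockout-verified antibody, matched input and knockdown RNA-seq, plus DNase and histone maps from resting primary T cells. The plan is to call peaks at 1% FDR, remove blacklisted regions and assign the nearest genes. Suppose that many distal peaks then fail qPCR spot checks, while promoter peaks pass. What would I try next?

The obvious suspect would be an antibody against the wrong protein, but the knockout verification makes that unlikely.

What strikes me is that entry to my list depends entirely on beating a background model. That gives no promise about confirmation by another method. A list can contain a whole class of significant but unconfirmable calls, and I am more likely to recognise them by an independent property that real ones should have.

For my factor, that property is accessibility. A quarter or more of peaks at this threshold can lack it, including very few at promoters but roughly a third elsewhere. Such peaks largely fail validation, although the evidence is slim and the cause unknown. That would fit the failures I'm imagining, and I would be crediting genes with enhancers that the factor never occupies.

So I would next keep only peaks whose top 250 bp directly overlaps a DNase-sensitive region. The primary T-cell map should do, as both lineage and resting state match. The overlap ought to far exceed that of 1,000 size-matched random sets drawn from input read positions.

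Then I'd choose a fresh random dozen each of kept peaks, dropped peaks and open regions without peaks, for qPCR in two independent ChIPs. I'll count a region as bound if its input-normalized level is at least twice the mean of two negative regions. If only kept peaks commonly pass, I'll reassign targets from those.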